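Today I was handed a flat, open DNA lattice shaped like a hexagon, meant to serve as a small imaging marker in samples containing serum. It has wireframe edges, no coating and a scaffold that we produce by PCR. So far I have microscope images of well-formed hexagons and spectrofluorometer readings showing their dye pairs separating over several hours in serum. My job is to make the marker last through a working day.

What stands out is that we synthesize the scaffold ourselves, so I can build phosphorothioate protection into it. But that same strand must still fold into a hexagon, and this sets my ceiling. Pushing α-thio-dNTPs until amplification falters would take me much too far, as assembly deteriorates by 35% and is bad at 50%. A bigger staple excess is no dependable fix.

I will start at one part in five, giving each base 40 µM of the thio form and 160 µM of the normal form. Around 15–20%, a doubling of ten-hour survival is a reasonable hope, though many markers will still be lost.

Evidence across geometries is thin, so I will prepare 0, 10, 15, 20 and 35% versions, examine them by gel and microscopy, and reject any that unfold more than the unmodified one. Using one serum lot, I will measure donor brightness with acceptor (I_DA) and without it (I_D), taking E = 1 − I_DA/I_D. After a closing DNase digest, (E − E_digested)/(E_initial − E_digested) will rank the well-folded candidates by integrity near the dyes.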